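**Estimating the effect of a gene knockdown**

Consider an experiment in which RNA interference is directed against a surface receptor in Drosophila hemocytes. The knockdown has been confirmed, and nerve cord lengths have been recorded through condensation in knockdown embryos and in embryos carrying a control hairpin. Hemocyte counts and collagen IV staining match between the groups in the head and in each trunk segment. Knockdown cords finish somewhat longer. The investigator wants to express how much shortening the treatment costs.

Altering a hemocyte receptor could interfere with migration, which would complicate the interpretation. Hemocytes confined to the head keep releasing collagen IV there, and the accompanying gut and cord damage makes condensation worse than it would be without the cells. Measuring the need for hemocytes then calls for eliminating them.

In this example, both the cells and their collagen are in the usual places. That source of extra damage is absent, and the standard comparison applies.

First, match embryos by age, beginning at stage 15. Second, note any herniated guts or deformed cords, report their frequency, and evaluate those specimens on their own. Third, find each embryo's fractional shortening, S = (L₀ − L₁)/L₀, where L₀ and L₁ are the lengths at the beginning and end of the interval. Use intervals covering the initial three hours and the subsequent nine. Finally, compute 1 − S(knockdown)/S(control) from the group means.

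The result is the share of normal shortening lost through this knockdown. Any remaining receptor may conceal a larger requirement for the gene.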